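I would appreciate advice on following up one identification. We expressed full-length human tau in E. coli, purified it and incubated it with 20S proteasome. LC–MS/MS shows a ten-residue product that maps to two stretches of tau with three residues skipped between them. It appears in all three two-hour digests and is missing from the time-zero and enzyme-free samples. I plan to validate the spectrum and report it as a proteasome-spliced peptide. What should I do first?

A hasty verdict would dismiss this peptide as a synthesis artifact because its junction resembles a short deletion. That concern belongs to chemically synthesized substrates. Failed couplings leave chains with missing residues, and the proteasome can cut those chains into apparently spliced products that never show up in enzyme-free controls. Your tau was made in bacteria, so there were no coupling steps to fail and there is no reason to order an independently synthesized substrate. Your plan for routine validation is right.

1. Search the spectrum against your exact tau construct, E. coli proteins, proteasome subunits and common contaminants, allowing nonspecific cleavage and common modifications. Keep the spliced assignment only if no ordinary peptide explains it as well.
2. Inspect the precursor mass and fragment ions. Look for ions that establish the residue order on both sides of the junction, and remember that routine fragmentation does not distinguish leucine from isoleucine.
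3. Obtain an isotope-labeled standard of the proposed product and spike it into a digest. Require coelution and matching fragmentation after allowing for the label. Run the standard alone as well, to check that it contributes no unlabeled signal.
4. Extract the product's ion chromatogram from the time-zero, enzyme-free and blank runs. This confirms that the signal is absent, since a search can overlook a peak that was never selected for fragmentation.
5. Run a short time course with and without a proteasome inhibitor. The product should accumulate early with active enzyme and be strongly reduced by inhibition.
6. Report the annotated spectrum, the controls and every position in tau to which the two pieces could map.

If those checks pass, describe it as a spliced product of purified 20S proteasome acting on tau. Its molar yield and its presentation by cells would each need a separate experiment.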